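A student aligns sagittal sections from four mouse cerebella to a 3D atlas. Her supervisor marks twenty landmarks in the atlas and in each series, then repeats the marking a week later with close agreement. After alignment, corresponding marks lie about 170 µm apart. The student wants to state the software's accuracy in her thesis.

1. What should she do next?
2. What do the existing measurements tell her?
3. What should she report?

1. She should give supervisor and software a stack with known answers, made by reslicing the atlas and applying recorded distortions. He marks it blind, and the software runs unchanged.

2. They show combined error and repeatability. He could reliably choose the wrong section and account for most of the 170 µm himself.

3. She should report simulated annotator error |G(h) − a|, algorithm error |T(s) − G(s)|, which is optimistic, and combined error |T(h) − a| beside the real distances. Here G and T are the true and estimated mappings, a the atlas landmark, s its true stack position, and h his mark.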